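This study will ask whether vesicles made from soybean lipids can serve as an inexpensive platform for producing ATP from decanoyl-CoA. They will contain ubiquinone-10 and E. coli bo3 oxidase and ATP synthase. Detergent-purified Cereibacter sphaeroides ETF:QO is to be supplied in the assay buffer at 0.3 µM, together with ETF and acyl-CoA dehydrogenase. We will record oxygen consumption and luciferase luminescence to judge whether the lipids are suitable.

Oxygen traces arise when electrons reach the oxidase, whereas ATP synthesis also requires a proton gradient and a working synthase. The two can diverge. In finished DOPC/DOPG/DOPE/cardiolipin vesicles, this ETF:QO, added from dodecyl maltoside, sustains electron flow but impairs ATP synthesis at 0.5 µM and above, although NDH-2 works at 1 µM. Soybean lipids may have another threshold, and a lower dose does not guarantee ATP from acyl-CoA. We will therefore settle the assembly method before judging the lipids.

1. We will divide one batch, giving half 0.3 µM ETF:QO and half the same volume of detergent-free buffer.

2. Each half will receive 1 µM NDH-2 and 5 mM NADH. Net synthesis will be the ATP formed without gramicidin A minus that formed with 100 µg/mL. The buffer control must show net synthesis for the comparison to count.

3. Lower output with ETF:QO will be read as harm, with no cause assigned, and will trigger co-reconstitution.

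4. If output holds, we will test decanoyl-CoA. Direct addition will be retained only if that also gives gramicidin-sensitive ATP. Otherwise, we will verify acyl-CoA dehydrogenase activity and co-reconstitute.

For co-reconstitution, 400 µL of liposomes (10 mg/mL, with 15 nmol ubiquinone-10 per mg) will stand on ice in 0.5% sodium cholate for 10 minutes. Before any detergent is removed, they will receive 207 µg ATP synthase, 35 µg bo3 oxidase and 119 µg ETF:QO in succession. The mixture will be adjusted to 500 µL, held at 4 °C for 15 minutes, desalted cold, sedimented at 100,000 × g for one hour and resuspended in 200 µL.

A parallel preparation will use DOPC, DOPG, DOPE and cardiolipin (60:20:10:10 by weight), where this procedure does produce ATP from acyl-CoA, sometimes at only about 1% of the theoretical yield. We will accept or reject the soybean lipids on gramicidin-sensitive ATP from decanoyl-CoA.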